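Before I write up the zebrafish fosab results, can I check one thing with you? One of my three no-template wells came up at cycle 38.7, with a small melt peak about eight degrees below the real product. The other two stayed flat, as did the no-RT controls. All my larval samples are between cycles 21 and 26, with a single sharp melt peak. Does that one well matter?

No, that well doesn't matter. A very late signal melting eight degrees below your product is almost certainly primer dimer, which forms sporadically when there's no template to compete with it. Contamination with fosab template would melt at the same temperature as your samples.

It's also nearly thirteen cycles later than your weakest sample, equivalent to several thousandfold less signal, and your single melt peaks and flat no-RT controls support specific amplification.

Keep all the data and write it up without a rerun. For the methods, you could say: "One of three no-template controls amplified at Cq 38.7, with a lower melting temperature consistent with primer dimer; no-RT controls were negative."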